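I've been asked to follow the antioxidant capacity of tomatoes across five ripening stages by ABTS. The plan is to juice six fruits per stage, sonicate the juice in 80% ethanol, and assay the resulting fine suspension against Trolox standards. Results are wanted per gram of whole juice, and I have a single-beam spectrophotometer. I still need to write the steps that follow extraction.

A suspension scatters light, so at some point I'll discard part of the sample while still reporting on all of it. That is safe only if the discarded part contributes little. Otherwise the number describes whatever happened to survive. Cultured pieces of mouse intestine show the danger: they shed their villi, the tiny projections lining the gut, and a gene response can be poured away with the medium while the remaining tissue yields perfectly good RNA.

My tomato particles might likewise take antioxidants with them, and since ripening softens cell walls, their share could change by stage. I would get low totals and a distorted curve. Sea buckthorn extracts lose about a fifth of their ABTS response when filtered first, though I can only suspect this of tomato.

So I'll let the uncleared extract react and filter just before reading. I'll resuspend before pipetting, stagger tubes for equal reaction times, and use 0.22 μm Nylon 66 for samples, standards and blanks. Dye sticking to nylon would mimic antioxidant activity, so I'll compare filtered and unfiltered reacted standards. Finally, I'll split the greenest and ripest extracts and clarify before or after reaction, which should show what early removal costs.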